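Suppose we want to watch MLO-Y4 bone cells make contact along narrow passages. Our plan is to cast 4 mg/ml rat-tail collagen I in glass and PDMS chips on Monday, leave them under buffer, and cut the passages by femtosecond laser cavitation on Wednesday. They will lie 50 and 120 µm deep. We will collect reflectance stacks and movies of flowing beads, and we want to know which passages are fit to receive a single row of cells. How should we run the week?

A hasty review would send this plan back for an extra day of waiting, and that day would buy us nothing. The reviewer would be remembering something true. If you cavitate cell-sized passages in this collagen just after it sets, they shut as the bubbles collapse, while in gel that has stood for 24 hours they stay open. But look at our calendar. We cast on Monday and cut on Wednesday, with buffer on the gel throughout. The collagen will be about two days old, so we keep the schedule.

On Monday, treat the glass and PDMS with aminosilane, followed by glutaraldehyde, because collagen tends to pull away from those surfaces. Rinse well, cast the collagen, let it set, and cover it.

On Wednesday, go directly to the laser. You can use 800 nm light at 1.2–1.4 W through a 40×, 0.8 NA water objective. At our shallower depth of 50 µm, you need more than about 2 × 10⁵ J/cm² to get cavitation, and you can expect lumens of 8–10 µm. Below that dose you get a track no wider than a micrometre, which is no home for a cell.

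Do not simply carry that dose down to 120 µm, since the same exposure makes a narrower horizontal passage deeper in. Take a spare chip from Monday's batch and find the setting for each depth. We want 8 µm at both. At 12 µm the cells would connect better, but several could enter together, and we asked for a single row.

Now write the pattern and let the bubbles clear. Take your confocal reflectance stacks, then perfuse fluorescent beads of about 0.5 µm. The beads must go first, because cells would obstruct them. Wherever you see a continuous lumen that carries beads, go ahead and seed.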